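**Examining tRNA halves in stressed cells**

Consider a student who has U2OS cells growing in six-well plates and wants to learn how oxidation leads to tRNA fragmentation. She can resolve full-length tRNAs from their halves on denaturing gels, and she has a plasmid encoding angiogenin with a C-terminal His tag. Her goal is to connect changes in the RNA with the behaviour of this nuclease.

The choice of stressor matters most. Halves become plentiful when RNases dissociate from RNH1 while oxidation also inhibits the ligase RTCB. Hydrogen peroxide achieves only ligase inhibition and gives few halves. Arsenite achieves only dissociation, and the resulting cleavage is insensitive to N-acetylcysteine (NAC), making it poor evidence for oxidation. Menadione achieves both, and NAC prevents the dissociation and the cleavage.

Expose the cells to 100 µM menadione for 2 hours. Give parallel wells vehicle, 5 mM NAC, or menadione with NAC. Blot the RNA for 5′ halves of initiator tRNA-Met and tRNA-Gly-GCC, and use fragments of precursor tRNA-Tyr as the marker of failed ligation.

To follow the nuclease, express tagged angiogenin for 48 hours before treatment. Immunoprecipitate the tag from cytoplasmic lysate and blot for angiogenin and RNH1. A lower ratio of RNH1 to recovered angiogenin indicates release, though proving that angiogenin makes the halves requires its depletion.

These responses have varied among laboratories. Confirm them in your own cultures, including rescue by a non-thiol antioxidant, as NAC can react chemically with menadione.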